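Someone mapping fish cones would assume that crisp labelling means a complete count. But I read that the harsh hybridization used to label their RNA probably tears away patches of photoreceptors, lowering the density while the survivors look perfect.

Ribosome work has a similar trap. A loosely attached small RNA can come off during lysis and gradient spinning, then be scored as free although the ribosomes look immaculate. In each case, the quality of what remains says nothing about what has gone.

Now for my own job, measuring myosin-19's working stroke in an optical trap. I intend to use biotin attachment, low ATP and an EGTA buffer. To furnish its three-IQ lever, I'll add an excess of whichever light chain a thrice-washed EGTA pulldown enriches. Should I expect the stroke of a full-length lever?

I too am relying on the survivors of a procedure, and procedures shed the least secure pieces first. The regulatory light chain would be my handsome ribosome peak, and calmodulin, probably lost in the washes, my missing RNA or cones. Bare IQ motifs should make a floppy lever, so I suspect I'd get a short stroke and call it native.

What is known concerns gliding. EGTA pulldowns pick out the tightest chain and can overlook calmodulin, which nevertheless appears to fill two sites on the active motor in EGTA. Extra regulatory chain can even reduce its speed.

Fixation helps the ribosome people, but I need a moving protein. I'll run a second pulldown in 1 mM calcium, then titrate each chain, alone and combined, in calcium-free gliding assays, covering 0–10 µM calmodulin. Assuming rescue, I'll coexpress both chains and put only calmodulin, at saturation, in the trap buffer.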